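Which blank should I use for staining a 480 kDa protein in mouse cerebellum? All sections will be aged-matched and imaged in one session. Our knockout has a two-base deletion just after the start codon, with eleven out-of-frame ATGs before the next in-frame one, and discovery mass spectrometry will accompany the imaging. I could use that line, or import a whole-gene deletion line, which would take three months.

Best answer. Autofluorescent pigment builds up in older brains, but matching ages takes care of that. What I would question is letting a small disabling change define zero. Such changes often turn a system down without turning it off, and a sensitive readout picks up the rest. Bacterial geneticists meet this when a tetracycline switch that behaves in E. coli runs almost fully on in uninduced Pseudomonas putida, possibly for lack of repressor. Their negative control is then a positive.

Your knockout could be a milder version of that uninduced culture. If it makes any protein, subtracting its staining will lower every measurement and erase weakly expressing cells.

Import the deletion. A frameshift at the start can leave up to roughly 10% of normal protein, probably through initiation further downstream. That ceiling rests on one large protein, and yours may leak more or not at all. Neither eleven intervening ATGs nor an empty peptide list would exclude it, since antibodies can see what discovery proteomics misses.

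Verify the deletion's locus and confirm that its transcript is gone. Then stain wild type (W), frameshift mutant (M) and null (N) together, and estimate the remainder from unsaturated mean intensities as (M − N)/(W − N). Call the mutant's signal background only if it matches the null across replicates.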